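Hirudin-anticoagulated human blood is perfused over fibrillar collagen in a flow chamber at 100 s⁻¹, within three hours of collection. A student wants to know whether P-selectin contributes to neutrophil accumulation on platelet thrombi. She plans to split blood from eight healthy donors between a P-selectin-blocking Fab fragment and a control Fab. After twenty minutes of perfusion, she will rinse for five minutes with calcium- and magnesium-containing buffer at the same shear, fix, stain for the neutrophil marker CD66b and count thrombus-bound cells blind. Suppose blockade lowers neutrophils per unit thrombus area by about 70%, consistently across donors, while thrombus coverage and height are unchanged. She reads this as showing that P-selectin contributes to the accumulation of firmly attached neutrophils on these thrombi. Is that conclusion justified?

The measurement is the number of CD66b-positive cells left on thrombi after rinsing, so the first concern is whether that number could fall for reasons unrelated to P-selectin. Smaller thrombi would offer less surface and alter local flow, but coverage and height are unchanged. Fab fragments avoid Fc engagement and cross-linking, the control Fab covers added protein, and splitting each donation matches the neutrophil supply. Eosinophils also carry CD66b, but they are too scarce in healthy blood to plausibly explain a 70% fall across eight donors. Blockade might dim staining by reducing activation, yet resting neutrophils are also CD66b-positive and should still be counted.

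The next concern is whether the cells were firmly attached, since a rolling cell and an arrested one can look alike once fixed. Calcium in the rinse preserves selectin bonds, so rolling remains possible. However, even at one micrometre per second, a cell would travel 300 micrometres in five minutes, well beyond a typical thrombus, while the supply of fresh blood has stopped. Retention through that rinse is a reasonable working definition of firm attachment at this shear. Hirudin and the buffer also preserve the divalent cations that integrins need, so the procedure should not release arrested cells artificially.

Finally, blockade could act by preventing initial capture, reducing integrin activation or disrupting platelet-neutrophil complexes in the flowing blood. An endpoint count cannot separate these routes, which would matter if she claimed that P-selectin itself provides the final anchor. She claims only that it contributes to accumulation, and each route would be such a contribution.

Given the result described, her conclusion is justified for these flow conditions, and the experiment should go ahead as planned.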